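Two receptors, ASCT1 and ASCT2, are listed for gene delivery vectors with the coat protein BaEV. Human cells carrying only ASCT1 admit them very poorly, so a dose calibrated on ordinary cells delivers far less than predicted. In general, an efficiency measured on receptive subjects overstates success with less receptive ones.

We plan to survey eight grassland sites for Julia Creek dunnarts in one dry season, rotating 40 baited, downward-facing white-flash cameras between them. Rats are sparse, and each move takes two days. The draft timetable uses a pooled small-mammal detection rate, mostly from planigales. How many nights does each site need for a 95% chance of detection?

The timetable rests on an efficiency measured mostly in other subjects.

| Gene delivery | Survey |
|---|---|
| Ordinary cells | Planigales |
| Cells with only ASCT1 | Dunnarts |
| Dose | Camera-nights |
| Too few cells reached | Occupied sites scored empty |

The match is in the reasoning only, since why dunnarts might avoid cameras is untested.

Busy cameras can still detect this species only about a tenth as often per night as box traps. Required effort is ln(0.05)/ln(1 − p), using the target's own rate. At roughly p = 0.0005, that means 6,000 camera-nights, or 150 nights per site, which will not fit the season. At 0.005, 100 box traps need about six nights.

Results elsewhere are mixed, so measure both rates on occupied grids before fixing dates. Provisionally allow seven box-trapping nights per site, reserve time to revisit blanks, and report each blank's detection probability.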